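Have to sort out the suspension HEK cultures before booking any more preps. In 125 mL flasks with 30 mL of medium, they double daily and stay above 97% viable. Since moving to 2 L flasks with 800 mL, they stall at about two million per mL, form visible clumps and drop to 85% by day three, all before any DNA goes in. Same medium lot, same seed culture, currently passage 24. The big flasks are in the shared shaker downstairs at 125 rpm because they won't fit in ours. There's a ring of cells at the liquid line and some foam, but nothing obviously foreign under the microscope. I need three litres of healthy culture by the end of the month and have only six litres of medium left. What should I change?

I'd drop to 500 to 600 mL per 2 L flask, use unbaffled flasks with vented caps, and match the speed to the downstairs shaker's orbit. My best bet is the agitation, but there are three things to check:

- The shaking may be too harsh, given the foam and ring of cells. The same rpm is rougher in a wider flask, especially with baffles or a larger orbit. Start around 110 to 120 rpm for a 25 mm orbit, or 85 to 95 for 50 mm. If foam and cell damage persist, add 0.1% poloxamer 188 to protect against bubbles.
- Gas exchange may be limiting, since you've gone from 24% to 40% full and growth stalls at a consistent density. The lower fill and vented caps address this, whereas slowing down at 800 mL could make it worse.
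- The shared incubator may be off. Check independently for 37 °C, humidity and the CO2 your medium needs, usually 5 to 8%. Bicarbonate medium turns alkaline without CO2, so measure pH immediately after sampling.

To separate these, seed one 30 mL flask upstairs, one downstairs, and one 2 L flask with 500 mL at the revised speed, all at 0.5 million cells per mL from your healthy stock. Count daily for three days. If both downstairs cultures struggle, suspect the incubator, provided the small one stays suspended. If only the large one fails, adjust its speed: down if it still foams, up if cells settle or the medium acidifies early.

That costs under 600 mL, leaving enough for a second trial, the seed train and your three litres. Once the large flask passes three million per mL above 95% viability, use it to seed six flasks at 500 mL each. Don't expand the clumped cultures.

Keep a backup seed going upstairs. If downstairs still fails, use the largest flasks your own shaker takes, about a quarter full, and make the three litres in staggered batches.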